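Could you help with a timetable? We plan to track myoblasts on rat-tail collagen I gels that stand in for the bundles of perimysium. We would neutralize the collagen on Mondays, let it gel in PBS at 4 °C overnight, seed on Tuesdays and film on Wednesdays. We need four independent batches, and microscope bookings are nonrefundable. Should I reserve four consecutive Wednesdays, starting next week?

Leave a week free first. Your timetable assumes that a treatment which moves a structure in the right direction will also move it far enough. When fibers assemble themselves, several conditions may enlarge them, but by very different amounts, and repeating a preparation only reproduces whatever size it gives.

Chilling does enlarge collagen fibers, but yours are likely to fall short of perimysium, where they are over 1 µm wide and can be over 60 µm long. You could pay for four sessions of consistent films on the wrong matrix.

Crowding goes further than cold. Polyethylene glycol (PEG) of 8 kDa, at 100% fractional volume occupancy, gives long, thick bundles at 37 °C. Order that size specifically. Heavier grades at the same occupancy give shorter, thinner fibers, possibly because viscosity hampers assembly, and leaving PEG out gives the finest of all.

In the free week, combine 2.25 mg/mL collagen at pH 7.5 with an equal volume of double-strength PEG in PBS. Try a final 200 mg/mL and a concentration on either side, since that figure rests on an assumed molecular radius. Compare confocal reflectance images with Picrosirius red-stained muscle, using the same ridge detection. Once they match, book your four sessions, allowing an hour at 37 °C and two PBS washes before each seeding.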